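Dear student,

Watching cargo leave the Golgi at normal speed without the sorting factor AP-1, you might call that factor dispensable. But apparently unsorted tubules carry the cargo out instead. The delay emerges when their microtubule tracks are also disrupted.

Similarly, bacteria engineered to insert phosphoserine at a stop codon can give excellent protein yields while mostly failing. Without their termination factor, they insert ordinary amino acids instead. In both cases, a detour preserves the total.

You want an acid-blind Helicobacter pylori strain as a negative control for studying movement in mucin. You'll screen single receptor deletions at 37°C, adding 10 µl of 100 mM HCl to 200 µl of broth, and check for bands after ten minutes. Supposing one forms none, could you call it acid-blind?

You too would disable one part and record only an outcome, which surviving parts can sustain. Other receptors are your detour, so true sensors may look dispensable, and your control may still sense acid.

Unlike my examples, your assay can also report a loss falsely. That dose can acidify the whole chamber, which is probably why a bandless mutant can flee a local gradient as well as wild type or better. Salt controls won't expose this.

Please withhold the label until you've filmed the first 30 seconds around a needle delivering 100 mM HCl at about 0.4 picolitres per minute, with bulk pH unchanged. Include double deletions, since abolishing escape takes two, and choose a strain that keeps swimming without retreating.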